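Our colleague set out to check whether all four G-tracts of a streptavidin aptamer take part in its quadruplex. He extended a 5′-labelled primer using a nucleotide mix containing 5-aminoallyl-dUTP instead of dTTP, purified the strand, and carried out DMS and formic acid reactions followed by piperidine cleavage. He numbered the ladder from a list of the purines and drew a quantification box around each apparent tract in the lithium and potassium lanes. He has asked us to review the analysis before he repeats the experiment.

The aminoallyl-dUTP in the extension mix changes how this gel must be read. The incorporated residue, X, is cleaved in both chemistries, so his ladder contains A+G+X and his DMS lanes contain G+X. Counting upward from a purine list moves the assignments one purine toward the 3′ end for every X passed. His boxes may also include X bands beside the tracts, making protected guanines seem partly exposed.

He should carry out the repeat as follows.

1. Rebuild the list of expected bands to include every X. This is the essential correction. Ordinary thymines in the primer still leave gaps, and a cut at residue n gives n−1 labelled nucleotides.

2. Fold matched aliquots in 50 mM lithium chloride and 50 mM potassium chloride, with lithium serving as the reference that disfavours the quadruplex.

3. Apply roughly 1% DMS for two minutes at room temperature, aiming to leave most strands uncut. After quenching and precipitation, incubate in 1 M piperidine for 30 minutes at 90 °C.

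4. Load these with a formic acid ladder of the modified aptamer, untreated material and a piperidine-only control. An X band in that last lane means cleavage there can occur without DMS or acid. A blank lane does not rule out X bands elsewhere.

5. Number from a distinctive cluster, as short products can be lost. Call bands strong only in the ladder A, and sort shared bands into G and X by sequence. Confirm that the resolved ladder accounts for all three residues.

6. Redraw the boxes around individual guanines and label X separately. Subtract background, normalise to whole-lane signal, and report 1 − (potassium intensity / lithium intensity).

Support for X cleavage is narrow and qualitative, so he should judge its strength from his own gel. If a tract boundary stays uncertain, the same aptamer made with dTTP should show which bands belong to X by their absence.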